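Why would blocking a source give more of its product? I've been reading about two examples. Aminooxyacetate, aimed at a sulfide-making enzyme, can increase the hydrogen sulfide coming from bacteria. Sulfide-consuming enzymes use the same cofactor and are probably inhibited as well, while other producers carry on.

In dendrites, an N-type calcium channel blocker increases calcium entry. Less calcium reaches neighbouring potassium channels, the spike broadens, and other routes admit more. Blocking the potassium channels first reveals the expected decrease. Both surprises point to a second process that the drug moves along with the first.

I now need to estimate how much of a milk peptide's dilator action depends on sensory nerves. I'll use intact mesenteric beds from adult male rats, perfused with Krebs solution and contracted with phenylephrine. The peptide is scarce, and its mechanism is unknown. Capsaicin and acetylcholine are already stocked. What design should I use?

Any design based on what a blocker takes away will count its effects on connected pathways too. Those examples announce themselves because the second process opposes the outcome. Mine would be quieter. If capsaicin stands in for the channel blocker, the connected pathway is endothelial nitric oxide (NO), which assists dilation. Losing it would give a believable but oversized neural share.

Capsaicin does cause that loss here: the CGRP it liberates leaves almost no stimulated NO an hour later. Acetylcholine relaxation stays normal because prostanoids take over, so I must disable two pathways where the dendrite experiment disables one.

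I'll compare capsaicin and vehicle beds at matched tone, both given 100 µM nitro-L-arginine for at least 45 minutes and 10 µM indomethacin. A persisting difference would support nerves. Its absence would leave NO loss or a serial pathway possible. I'll also test NO itself in companion beds, using acetylcholine under indomethacin and 70 mM KCl, which costs no peptide.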